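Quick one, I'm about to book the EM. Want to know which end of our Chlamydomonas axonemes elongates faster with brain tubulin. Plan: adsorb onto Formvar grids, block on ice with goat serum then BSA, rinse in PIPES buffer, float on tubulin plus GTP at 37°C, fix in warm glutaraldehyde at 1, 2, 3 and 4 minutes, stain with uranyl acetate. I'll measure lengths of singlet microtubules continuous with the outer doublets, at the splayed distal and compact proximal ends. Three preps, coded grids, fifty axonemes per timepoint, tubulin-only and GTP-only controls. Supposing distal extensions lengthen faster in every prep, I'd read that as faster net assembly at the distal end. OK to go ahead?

We can first check whether four minutes gives measurable lengths. Assuming a usual tubulin concentration of roughly 10 to 20 µM, we expect growth of around 1 to 2 µm a minute at a fast end and perhaps a third of that at a slow end. Extensions would run from a few hundred nanometres to several micrometres, which suits negative stain. A cold grid warms within seconds on a warm drop, and glutaraldehyde also acts quickly compared with the one-minute spacing. Both ends share those delays anyway.

Could the tubulin be used up? A 20 µL drop at 15 µM holds about 2 × 10¹⁴ dimers. Even a hundred thousand axonemes, each growing 100 µm of microtubule in total at about 1,600 dimers per micrometre, would take only around 0.01% of that. Spontaneous assembly could consume more, but both ends still see the same pool. The tubulin-only control reveals that assembly, and requiring continuity with a doublet excludes stray microtubules.

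Native A-tubules can end as distal singlets and resemble new growth, but the GTP-only control measures that baseline, and a fixed starting length cannot create a slope over time. The central pair is excluded by the continuity rule. One end might also start growing more readily, but the time course helps separate a head start from sustained lengthening. Occasional shrinkage is already covered by your wording of net assembly.

Splayed versus compact morphology identifies the ends independently of extension length. Tubulin diffuses across an axoneme's width in milliseconds, so tight packing should not starve proximal tips. Blocking limits tubulin loss to the film, and the rinse removes free serum before assembly starts.

None of these risks looks likely to create or reverse a consistent difference between the ends, so go ahead as planned and book the EM. If distal extensions lengthen faster in all three preps, I would be confident reading that as faster net distal assembly under these conditions.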